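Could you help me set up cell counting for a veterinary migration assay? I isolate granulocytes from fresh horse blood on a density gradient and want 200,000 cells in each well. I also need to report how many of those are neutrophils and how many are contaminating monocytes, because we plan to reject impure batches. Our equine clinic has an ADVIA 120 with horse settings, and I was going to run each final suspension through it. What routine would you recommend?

Use the ADVIA to decide how much to pipette, but judge purity with a stained cytospin or flow cytometry. Its differential depends on myeloperoxidase, and density separation prompts neutrophils to discharge some of theirs. They then stain faintly enough to be scored as monocytes. You could end up discarding excellent batches for contamination that is not there, with no warning from the instrument.

I would work as follows.

1. Put the fresh blood through the analyser before you add any separation reagent. Keep that count and differential as the horse's baseline. It cannot tell you what is in the gradient band, which you have deliberately enriched.
2. Handle the cells gently, spin as few times as you can, and keep the timing alike between batches. Expect this to limit the release without preventing it.
3. Run the suspension and take only the baso channel's total, which rests on nuclear measurements. Divide 200,000 by that concentration. At four million cells per mL, for example, each well needs 50 microlitres.
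4. Make and count a cytospin, or stain with lineage antibodies validated for horses. If your rejection limit turns on a few percent of monocytes, choose flow. Even 400 cells on a slide give roughly ±2.3 percentage points at a true value of 6%.
5. Multiply each fraction by 200,000 to get the cells of that type per well. Base acceptance on these figures, and write down how you obtained them.

The evidence is limited to one laboratory, and I cannot give you an error rate for horses. With your first few animals, set the blood and suspension plots side by side. If the neutrophils slide left on peroxidase while their baso position holds, you are seeing degranulation. Check also that the baso polymorphonuclear percentage is close to your neutrophils plus eosinophils. That channel groups lymphocytes with monocytes, so you will still need the slide or flow result.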